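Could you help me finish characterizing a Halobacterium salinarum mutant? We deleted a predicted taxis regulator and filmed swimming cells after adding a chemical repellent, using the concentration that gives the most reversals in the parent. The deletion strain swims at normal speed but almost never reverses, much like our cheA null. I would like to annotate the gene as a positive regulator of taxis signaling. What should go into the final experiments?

Hold the annotation until you know whether these cells have too little signal or too much. Switching frequency need not rise steadily with kinase activity. In the Myxococcus Frz pathway, losing an inhibitor increases reversals under weak stimulation but nearly abolishes them under strong stimulation. Your single concentration cannot distinguish that behavior from loss of an activator. Whether it happens in your archaeon needs testing.

1. Titrate the parent, the deletion and the cheA null from no repellent through the parent's plateau, adding extra concentrations around half the plateau dose. Keep the time after addition constant, because cells adapt. A lost activator should leave reversals low throughout. A lost inhibitor may put them above the parent at first and below it later. Find any crossover, compare strains on both sides, and do not force a saturating fit.

2. Weaken signaling in the deletion strain and repeat the high dose. This is the most informative test. Remove a nonessential amplifier if one is known, or try a partially active kinase allele, and include that change alone as a control. Returning reversals support excess signal. Insufficient signal predicts no recovery. A complete kinase knockout cannot serve here, because it suppresses reversals by itself.

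3. If you can obtain an activating receptor allele, test it without repellent in both backgrounds. Frequent reversals in the parent background and few in the deletion would argue against chemical toxicity.

4. Confirm that scored events are true changes between forward and backward swimming, using video fast enough to exclude collisions and drift. Divide verified events by tracked time, and score the null identically.

A crossover together with rescue would support calling the gene an inhibitor, although excess signaling would remain a genetic inference. Low rates at every dose with no rescue would support your original annotation.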